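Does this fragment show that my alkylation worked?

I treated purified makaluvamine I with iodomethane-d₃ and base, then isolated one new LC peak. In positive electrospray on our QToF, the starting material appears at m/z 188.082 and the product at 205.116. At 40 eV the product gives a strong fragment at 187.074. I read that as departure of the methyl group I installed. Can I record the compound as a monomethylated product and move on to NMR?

Best answer: Yes, that reading is sound.

Methyl loss misleads in this family when the departing group is ordinary •CH₃ (15.0235 Da) or CH₄ (16.0313 Da). Near 40 eV, even methyl-free makaluvamine I sheds both, apparently by rearranging its core. Someone examining a natural extract would therefore need precursor formulas and core fragments shifted by CH₂, or a reference spectrum, to propose methylation.

Your reagent, however, was deuterated. The gap from 205.116 to 187.074 is 18.042 Da, which matches •CD₃ at 18.0423 Da. The starting core has no deuterium label to contribute, so its rearrangement cannot imitate that loss. Water loss, at 18.0106 Da, is easily distinguished on a calibrated QToF.

Finish with the normal precursor check. Replacing one hydrogen with CD₃ adds 17.0345 Da, taking 188.0818 to 205.1163, as you observed. Record the product as carrying one trideuteromethyl group, and cite both the mass increase and the fragment. Then run your planned NMR experiments to establish which atom was alkylated.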